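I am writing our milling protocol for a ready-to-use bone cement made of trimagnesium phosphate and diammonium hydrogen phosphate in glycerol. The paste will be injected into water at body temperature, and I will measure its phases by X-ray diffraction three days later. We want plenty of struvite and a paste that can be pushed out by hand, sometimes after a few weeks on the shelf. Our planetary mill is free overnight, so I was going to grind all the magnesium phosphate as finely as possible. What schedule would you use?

A protocol that sends everything through overnight milling would work against both of your aims. Taking the median size from about 13 µm to about 3.5 µm costs roughly nine tenths of the three-day struvite and triples the dittmarite. It leaves at least as much unreacted powder and more than doubles the injection force. I would proceed as follows.

First, make a coarse grade as your main powder. Sieve the trimagnesium phosphate to 355 µm or less, and dry-mill 125 g for 1 h with four 25 mm zirconia balls. Check that the median is near 13 µm. This choice matters most for struvite.

Second, make fines for blending. Mill 125 g for 16 h in 125 mL of ethanol with 100 zirconia balls of 7–10 mm, and dry the product.

Third, mix 6 g of coarse powder with 1.5 g of diammonium hydrogen phosphate, of median size 67 µm, and 3.2 g of glycerol. Make another paste in which the 6 g consists of 4.5 g coarse and 1.5 g fine. This blend sacrifices some struvite, but it is more cohesive in water and needs only about a third of the force while fresh.

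Fourth, set both at your intended thickness in water at 37 °C for three days, and quantify struvite, dittmarite and starting powder separately. Even the coarse paste will contain some dittmarite and around two fifths residual powder.

Fifth, measure force in your actual syringe, both fresh and after the full shelf time. A month raises the blend's force four- to fivefold. If that is too much, drying the powders and glycerol before mixing is worth an attempt, followed by another storage check. A narrower barrel with a wider outlet does lower the force.

Write the one-hour dry milling into the protocol as the standard, and substitute one quarter fines for batches that must inject easily when fresh.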